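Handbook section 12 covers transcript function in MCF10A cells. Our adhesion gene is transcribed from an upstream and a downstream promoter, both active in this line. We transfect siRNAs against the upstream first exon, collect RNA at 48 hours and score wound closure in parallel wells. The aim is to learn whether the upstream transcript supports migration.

1. Transfect four siRNAs separately, because two can agree misleadingly. Include a non-targeting control, an independent control transfection to gauge noise, and a pool against both isoforms.

2. Assay both isoforms and a shared exon for every siRNA. A separate promoter does not hold the downstream transcript steady. It often rises with one siRNA and falls with another, usually by less than the target changes.

3. Calculate target T and sibling S as 2^(−ΔΔCt), and report both with T/S. Assuming S = 1 understates the skew when the sibling rises and exaggerates selectivity when it falls.

4. Run three independent transfections, since existing evidence is too narrow to predict sizes. Accept recurring shifts beyond control variation. The shared exon should approximate fT + (1 − f)S, where f is the target's baseline fraction.

5. Keep siRNAs that lower the target both absolutely and relative to its sibling. Equal falls amount to whole-gene knockdown.

6. Compare closure with T, S and T/S. Attribution is strongest if the defect persists whichever way the sibling moves and differs from that of downstream-transcript knockdown.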